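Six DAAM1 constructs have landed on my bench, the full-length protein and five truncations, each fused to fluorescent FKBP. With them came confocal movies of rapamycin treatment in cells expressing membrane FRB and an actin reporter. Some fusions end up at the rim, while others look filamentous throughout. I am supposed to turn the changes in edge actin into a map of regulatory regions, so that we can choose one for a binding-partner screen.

An edge actin signal reports a construct's activity only if that construct reaches the edge, and rapamycin barely moves proteins that actin holds tightly. A truncation that simply loosens that hold could look as though it had lost an inhibitory region. We would then screen the wrong piece.

Before mapping anything, I'll check whether free FKBP relocates in cells where the fusion stays filamentous. If so, I need new movies, with all six treated alike for comparability.

After baseline frames, each dish gets 500 nM latrunculin A to liberate the fusion and 1 µM rapamycin to trap it. I'll watch minute by minute for actin nodes and membrane arrival, allowing about 15–20 minutes. Next I'll clear the latrunculin with three warm washes inside roughly three minutes, maintain 1 µM rapamycin, and record regrowth without pausing.

Only constructs with comparable membrane delivery get ranked, each against its own pulse without rapamycin. These conditions rest on little beyond full-length DAAM1, so I'll verify delivery for every truncation. The map will describe assembly during recovery.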